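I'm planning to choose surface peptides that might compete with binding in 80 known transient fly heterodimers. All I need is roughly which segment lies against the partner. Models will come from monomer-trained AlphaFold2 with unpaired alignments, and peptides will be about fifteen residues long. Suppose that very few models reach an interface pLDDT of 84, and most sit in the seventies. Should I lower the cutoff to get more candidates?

You'd be moving a threshold into the range where a method is unsure of itself. If serviceable and mistaken answers overlap there, no position of the line will part them. You only trade missed answers for false ones, unless you bring in a different kind of evidence.

Medium-accuracy poses would serve your purpose, but interface pLDDT separates them from wrong poses less well than it does high-accuracy ones. Staying at 84 could waste them, while dropping to 70 could have you synthesising peptides from the wrong face. Changing to pTM is unlikely to help, since it performs much the same.

Try interface energy instead. It can make a cleaner division than AlphaFold's confidence, probably because misplaced chains are often only just in contact. Prepare each model with Rosetta FastRelax, restraining backbone and side chains to where they began and leaving ramping off, so that clashes don't swamp the score. Sort by REF15 cross-interface energy from InterfaceAnalyzer, and take about −16 Rosetta units or lower as promising, even with pLDDT in the seventies. The record in other labs is uneven, so before ordering peptides, see whether this recovers more correct poses among similar solved complexes.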